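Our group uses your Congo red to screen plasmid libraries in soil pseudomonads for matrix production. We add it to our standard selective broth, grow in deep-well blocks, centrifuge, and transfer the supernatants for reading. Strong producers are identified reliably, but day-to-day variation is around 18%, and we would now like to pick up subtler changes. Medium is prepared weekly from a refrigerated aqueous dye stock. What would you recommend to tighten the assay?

I'd first take the dye out of the selective broth and use a short binding step on washed cells. Check which antibiotic you use: gentamicin can precipitate Congo red, probably by charge pairing, and the dye then spins down and scores as matrix. Other aminoglycosides such as kanamycin may do the same, but need testing. The dye can also aggregate in cold stocks and salty broth, so your starting concentration may drift through the week.

To distinguish these, incubate cell-free fresh and week-old dye broth, each with and without antibiotic, and read before and after centrifuging. Loss only with antibiotic implicates the selection, while loss only in older medium points to storage. If neither occurs, look at growth and pipetting.

- Prepare dye fresh in water at room temperature, dissolve it fully and check its absorbance. Keep to one lot.
- Wash the cells and resuspend in antibiotic-free PBS with about 40 µg/mL dye. Shake for a fixed 30 to 60 minutes, centrifuge and read at 490 nm. Adjust cell density so that roughly 20 to 60% is removed.
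- Standardise inoculum, fill volume, shaking, temperature and harvest time. Use breathable seals and humidify to limit edge effects.
- Transfer a fixed volume from well above the pellet, and read at 700 nm to flag cell carryover.
- Normalise to biomass, using protein if clones clump. Dye-free wells will correct for pseudomonad pigments.
- Scatter four to six wells each of empty vector, a known producer and cell-free blanks across every block, and express results relative to that block's vector control.

If you need dye present during growth for throughput, or washing removes loose matrix, add it on the day and use identically incubated blanks. Keep gentamicin, or any antibiotic that fails the cell-free test, in the overnights only, and resuspend the inocula without it. An antibiotic-containing blank won't reliably correct for precipitation, since cells may change how much occurs. Check plasmid retention by plating some endpoint cultures with and without selection, and shorten the incubation if loss is substantial.

Before rescreening, compare both formats on a small panel over three days. Around 10% variation is a reasonable target. Confirm subtle hits in independent triplicates after retransforming the plasmid.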